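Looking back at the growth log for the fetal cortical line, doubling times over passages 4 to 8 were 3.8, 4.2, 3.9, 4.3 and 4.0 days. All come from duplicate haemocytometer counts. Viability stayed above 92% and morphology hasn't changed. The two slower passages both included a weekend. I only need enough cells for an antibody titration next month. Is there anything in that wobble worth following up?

No, that's a steadily growing line. The doubling times average 4.0 days, all sit within about 7% of that, and show no drift with passage. Haemocytometer counts commonly vary by 10 to 20%, which is enough to explain the whole spread. A longer gap between feeds at weekends might contribute, but with viability above 92% and unchanged morphology, there's no reason to alter the routine.

For next month's titration:

- Plan on a 4.5-day doubling time to leave some slack. That gives roughly eightfold expansion in two weeks, before passaging losses.
- For flow cytometry, allow 100,000 to 200,000 cells per tube. Six to eight twofold dilutions plus controls will need about 2 million cells per antibody.
- For immunostaining, allow about 50,000 cells per coverslip in a 24-well plate, or about 1 million for a duplicate series with controls.
- Prepare the cells as you will for the real experiment, because dissociation and fixation can change the best antibody concentration.

You'll probably have cells to spare, so freeze a few vials at the next split if stocks are low. I'd only look again if the doubling time lengthened over several consecutive passages, say beyond five days, or if viability or morphology changed.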